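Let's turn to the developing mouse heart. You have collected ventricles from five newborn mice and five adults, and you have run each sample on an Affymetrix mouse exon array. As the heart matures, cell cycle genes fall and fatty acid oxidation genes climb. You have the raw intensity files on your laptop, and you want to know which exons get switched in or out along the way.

You'll take each exon's log2 change and subtract its gene's change. That splicing index works only if both numbers respond equally to expression. Choose PLIER for exons and IterPLIER for genes, and the gene number tends to overshoot. Now your climbing metabolic genes seem to skip exons, and your falling cell cycle genes seem to include them, even where splicing never changed. So use RMA for both exons and genes. Then plot the index against gene fold change. You want a flat cloud. If it tilts downward, suspect your summarization before you believe the biology.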